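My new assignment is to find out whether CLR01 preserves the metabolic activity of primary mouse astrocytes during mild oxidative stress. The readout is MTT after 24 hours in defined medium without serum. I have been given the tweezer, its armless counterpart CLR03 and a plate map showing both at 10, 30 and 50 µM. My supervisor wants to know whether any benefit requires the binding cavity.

First I must establish CLR03's own tolerated range, titrating it beside CLR01 on unstressed astrocytes in our medium for 24 hours. I will require MTT and nuclear counts of at least 90% of vehicle.

Serum-free human fibroblasts can suffer from CLR03 above roughly 17 µM yet tolerate CLR01 at triple that. This is thin guidance for astrocytes, but an injured control would exaggerate the tweezer's benefit.

I will pair doses wherever both pass. Higher CLR01 doses get compared with vehicle, with viability checked, and I will label their cavity dependence untested.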